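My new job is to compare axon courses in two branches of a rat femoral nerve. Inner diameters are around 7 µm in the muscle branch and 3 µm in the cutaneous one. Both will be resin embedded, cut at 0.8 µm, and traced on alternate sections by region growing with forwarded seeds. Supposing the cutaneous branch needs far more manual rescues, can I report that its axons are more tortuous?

I would be using a tracker's failures to measure its targets' behavior, with one stride for targets of very different sizes. Anything that looks for an object where it last saw it can tolerate a shift in a broad object and lose a narrow one that moves just as far. Sparse sampling gives those shifts more room to build up.

So the cutaneous axons could demand more rescues while winding no more than the others, probably because their interiors leave so little margin for shape change or imperfect alignment. I'd be reporting caliber and sampling as tortuosity. That claim has to come from the finished paths.

Nor should I expect alternate sections to spare me corrections. Under about 4 µm, doubling the gap more than doubles the failures per step, leaving something like a third more in total. The evidence is limited, and the larger axons may tolerate it, but I want both branches sampled alike. I'll trace both on every 0.8 µm section, draw circles where interiors are too small to fill, and inspect for jumps between neighbors before calculating tortuosity from the coordinates.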